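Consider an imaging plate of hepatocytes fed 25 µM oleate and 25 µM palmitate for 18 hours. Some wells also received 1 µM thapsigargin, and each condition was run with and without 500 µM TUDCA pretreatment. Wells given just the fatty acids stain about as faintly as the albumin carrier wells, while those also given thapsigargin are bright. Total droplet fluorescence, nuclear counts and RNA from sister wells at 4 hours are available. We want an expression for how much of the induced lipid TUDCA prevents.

Begin with what produces the fluorescence. A well's total depends on both cell number and lipid content, so subtract the imaging background and divide by the nuclear count. Check that counts are similar across groups, since cell loss could change which cells are being measured.

Lipid per cell can then be written as a sum. Let C be the carrier baseline, A the amount added by fatty acids alone, and T the further amount that appears with thapsigargin. Fatty-acid wells read F = C + A, and stressed wells read S = C + A + T. If TUDCA prevents a fraction p of T and leaves the other terms alone, pretreated wells read R = C + A + (1 − p)T.

The ordinary calculation of inhibition is (S − R)/(S − C). Substituting gives pT/(A + T), which understates p whenever A is substantial. That happens under heavy palmitate loading, around 200 µM, where A can rival T. Rescue can even vanish at such loads, for reasons this arithmetic does not fully explain, and a palmitate series is then needed.

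On this plate, however, the load is light and the fatty-acid wells match the carrier. A is therefore approximately zero, T is large, and the expression reduces to p. The ordinary calculation is appropriate at the existing load:

Percent rescue = 100 × (S − R)/(S − C).

To apply it, average the replicate wells in each group and insert the means. Check the assumption about the other terms by seeing whether TUDCA lowers lipid in wells without thapsigargin. Next, use the early RNA to confirm that TUDCA reduced CHOP and spliced XBP1, because otherwise a value near zero says little about ER stress. Finally, repeat with independent cultures and report the mean and spread of their values. Reproducible rescue supports an ER stress contribution, with the reservation that TUDCA has other actions.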